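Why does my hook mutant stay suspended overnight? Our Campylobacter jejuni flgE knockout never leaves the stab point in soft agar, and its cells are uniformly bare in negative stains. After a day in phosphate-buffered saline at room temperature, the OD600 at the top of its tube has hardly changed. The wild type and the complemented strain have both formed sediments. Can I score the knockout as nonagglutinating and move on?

Readings like these arise because flagella help C. jejuni cells stick together. The resulting clumps sink and clear the upper liquid, whereas cells without flagella mostly remain dispersed. Without a hook, your knockout cannot assemble a filament.

Saline can mislead when a population keeps some of its flagella, as certain metabolic mutants do. Those cells may still settle well enough to pass for wild type, which is the reason to try a 24-hour reading in Mueller-Hinton broth containing 0.002% Tween-20. Your cells are uniformly bare, however, so there is no partial defect for the buffer to conceal. The ordinary interpretation applies.

Go ahead and score it from the saline data. Subtract each 24-hour OD from that tube's initial OD, divide by the initial OD, and multiply by 100. Report this percentage for all three strains, with the variation among independent cultures, and describe the knockout as nonagglutinating under your stated conditions. The return of settling on complementation ties the effect to flgE, and you do not need another medium.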